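A reagent that closes one route while boosting another reveals only the difference. Fucoidan, for example, blocks a receptor through which macrophages swallow protein-coated nanoparticles. At high doses without serum it also increases uptake of uncoated particles, and nobody knows why. A working receptor can therefore appear idle.

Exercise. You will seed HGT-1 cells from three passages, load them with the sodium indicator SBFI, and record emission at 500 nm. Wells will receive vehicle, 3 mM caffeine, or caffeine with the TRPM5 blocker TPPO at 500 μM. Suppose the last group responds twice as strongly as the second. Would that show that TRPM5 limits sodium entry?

Solution. The claim attributes the whole difference to the blocker's named target. Caffeine-treated wells resemble the coated particles, where gain and blockade are mixed. Nothing resembles the uncoated particles, which expose the gain, because no well receives TPPO alone. An independent rise could thus turn a contributor into an apparent brake. The cases share this arithmetic, though not necessarily a mechanism.

The conclusion would be wrong. In HGT-1 cells, 500 μM TPPO without any agonist gives about the same rise as caffeine, enough to account for the doubling. Reducing TRPM5 expression removes most of caffeine's effect. Since nicotine changes resting sodium and 9-phenanthrol overlaps the indicator's spectrum, test TRPM5 or TRPM4 primarily by knockdown. Confirm it by qPCR, give silenced, mock and non-targeting cells both vehicle and caffeine, and look for a reproducibly smaller response at 30 minutes.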